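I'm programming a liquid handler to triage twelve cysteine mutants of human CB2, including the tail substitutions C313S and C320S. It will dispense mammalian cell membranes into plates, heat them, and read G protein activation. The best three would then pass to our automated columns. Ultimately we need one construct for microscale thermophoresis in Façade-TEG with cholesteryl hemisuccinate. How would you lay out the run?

Move the columns ahead of the selection step and send all twelve mutants through them, with wild type. Your present order favors C313S, since losing that palmitoylated cysteine scarcely affects CB2 in membranes, yet it leaves the receptor far less stable in your detergent. It also risks throwing away C320S, which is impaired in membranes but almost equals wild type when purified. Those two are the known reversal, and they don't tell us how the rest of your panel will behave.

Here is a layout that should serve.

1. Grow all thirteen constructs from one cell batch and purify them into the thermophoresis detergent with 10 μM CP-55,940.
2. Dispense replicate wells, leaving a reference set on ice.
3. Hold the others at 42 °C and transfer aliquots to ice at fixed times.
4. Read G protein activation and have the software divide each value by its own construct's reference.

This takes nine more mutant purifications than you planned. Set the script to pick its top three from those purified-protein ratios.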